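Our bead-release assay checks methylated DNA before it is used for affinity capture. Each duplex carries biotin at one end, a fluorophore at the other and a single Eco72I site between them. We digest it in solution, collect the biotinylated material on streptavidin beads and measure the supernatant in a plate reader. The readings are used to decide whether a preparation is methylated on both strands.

Fluorescence stays in the supernatant when cleavage separates dye from biotin. Unmethylated duplexes release essentially all their label, fully methylated duplexes almost none, and hemimethylated duplexes an intermediate amount. Retention therefore does not prove full methylation.

1. Prepare matching labeled standards methylated on neither strand, the top only, the bottom only and both. Catalog labels, modest enzyme excess and a methyl beside the cleaved bond cannot establish protection.
2. Digest standards and samples together, starting with 1.8 units per pmol for 16 hours at 37 °C. Require complete unmethylated cleavage and negligible fully methylated cleavage, because the calculation assumes both.
3. Subtract no-enzyme blanks and normalize to the unmethylated standard to obtain cut fractions. Call the lower hemimethylated value h. Expect roughly half for either orientation, but measure it, since that figure is only a rough gel estimate.
4. For sample cleavage C, record incomplete methylation as C to C/h, capped at 100%. Unfinished molecules may be about twice as common as release suggests.
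5. Confirm that MspJI cuts the sample and spares unmethylated DNA. This independently shows methylation, though not necessarily on both strands.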